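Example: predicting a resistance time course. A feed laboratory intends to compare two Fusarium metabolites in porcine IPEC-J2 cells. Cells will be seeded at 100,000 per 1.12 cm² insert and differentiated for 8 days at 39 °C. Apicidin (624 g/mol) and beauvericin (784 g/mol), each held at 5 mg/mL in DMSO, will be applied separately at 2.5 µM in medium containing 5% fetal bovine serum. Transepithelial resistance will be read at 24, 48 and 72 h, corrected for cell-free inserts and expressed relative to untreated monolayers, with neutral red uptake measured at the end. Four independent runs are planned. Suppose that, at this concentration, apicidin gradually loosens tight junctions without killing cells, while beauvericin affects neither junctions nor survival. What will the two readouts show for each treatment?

The reference monolayers are untreated, so only the treated cells receive DMSO. At around 1% for three days, the solvent could affect resistance or viability, which makes the actual dilution worth calculating. The apicidin stock is about 8.0 mM and the beauvericin stock about 6.4 mM. Reaching 2.5 µM takes dilutions of roughly 3,200-fold and 2,550-fold, leaving about 0.03% and 0.04% DMSO. That is too little to disturb a differentiated monolayer appreciably, so the readouts will reflect the metabolites.

With apicidin, resistance will fall progressively relative to untreated monolayers as ions pass more easily between cells. The drop will be smallest at 24 h, clearer at 48 h and greatest at 72 h. Neutral red uptake will remain near 100%, because living cells still accumulate the dye in their lysosomes when their junctions are loose.

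With beauvericin, resistance will stay near 100% of the untreated value at all three times, and neutral red uptake will also be near 100%, within the variation among the four runs.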